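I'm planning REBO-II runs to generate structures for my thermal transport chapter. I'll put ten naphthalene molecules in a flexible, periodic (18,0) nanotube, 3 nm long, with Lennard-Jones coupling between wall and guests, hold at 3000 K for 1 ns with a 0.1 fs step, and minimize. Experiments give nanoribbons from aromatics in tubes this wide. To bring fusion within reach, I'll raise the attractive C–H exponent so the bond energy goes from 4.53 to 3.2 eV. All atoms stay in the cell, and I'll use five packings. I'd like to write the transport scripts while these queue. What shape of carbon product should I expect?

The experiments point toward a narrow ribbon with hydrogen along its edges. But why does a ribbon stay open? Hydrogen caps the edge carbons. Without it, a small hot sheet tends to curl and join its edges. So I need to ask whether your modified potential keeps that hydrogen attached.

What has the change done? It weakens C–H everywhere, including on the product, while H–H stays near 4.5 eV. Breaking two C–H bonds and making H₂ originally costs about 4.5 eV. Now it costs about 1.9 eV. A new C–C bond more than repays that. These are rough sums, but fusion with hydrogen loss goes from roughly balanced to clearly downhill. The same change that starts the reaction also favors stripping the ribbon's edges.

Could the trapped hydrogen rescue the ribbon? All eighty atoms remain, and their pressure will be high. That should keep some edges capped. But H₂ is now much the better home for them, and 3000 K helps them get there. I doubt pressure makes up the difference.

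What shape fits, then? The host is about 1.41 nm wide. Subtracting a graphitic gap on each side leaves about 0.7 nm, the diameter of C₆₀ or a (9,0) tube. With only Lennard-Jones coupling, the wall can mold the carbon but cannot bond to it.

Is there enough carbon for a continuous inner tube? No. That would take about 250 atoms over 3 nm, and you have 100. They could make a capsule a little over 1 nm long. One nanosecond may leave it defective or partly open. Five packings will vary the defects but share the same energetic bias.

I would expect a short, curled tube fragment or fullerene-like capsule, plus H₂. I am fairly confident about curling, and less so about full closure. Hold any ribbon-specific transport scripts until you have inspected the first product.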